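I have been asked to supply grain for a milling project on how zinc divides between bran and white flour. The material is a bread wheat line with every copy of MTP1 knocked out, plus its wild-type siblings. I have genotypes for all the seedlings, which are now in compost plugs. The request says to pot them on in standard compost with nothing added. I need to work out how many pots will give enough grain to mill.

Wheat without MTP1 cannot hold surplus zinc in its stem nodes, so even plain compost can poison its anthers and carpels. More pots would just give me more empty ears. Soil with half the zinc would restore height but still give no selfed seed.

I therefore need to act while these are seedlings. I will wash all the compost off their roots, since a plug carries zinc over, and move both genotypes into equal volumes of sand and perlite. Three times weekly until maturity, they will get a complete feed with only 0.005 µM ZnSO₄, about a hundredth of the usual level.

This rescue rests on a few plants of one cultivar, so I will check just before anthesis that the pollen stains black with iodine. If it does not, I will measure anther zinc before changing the feed.

I must also warn the millers that rescued grain will hold only about 15 mg/kg zinc. For enriched grain, we should include fertile partial mutants, such as those retaining only A-genome function, and give them added zinc.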